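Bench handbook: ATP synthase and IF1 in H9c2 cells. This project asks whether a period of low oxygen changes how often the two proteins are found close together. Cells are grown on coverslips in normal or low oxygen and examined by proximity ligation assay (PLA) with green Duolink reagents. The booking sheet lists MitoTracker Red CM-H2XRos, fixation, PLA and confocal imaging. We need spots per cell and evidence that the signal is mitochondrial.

The MitoTracker goes in before fixation, and this dye can reduce PLA counts. Uptake depends on membrane potential, so low oxygen could make the loss unequal.

1. Seed two parallel sets per condition, so that counting and staining use different cells.
2. Count spots only on the dye-free set, with dye-free controls. The loss is poorly characterized and has no correction factor.
3. Stain the other set to show location, expecting fewer spots.
4. Measure mitochondrial content in that set, or by immunofluorescence if potential differs, because more mitochondria could explain more spots.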